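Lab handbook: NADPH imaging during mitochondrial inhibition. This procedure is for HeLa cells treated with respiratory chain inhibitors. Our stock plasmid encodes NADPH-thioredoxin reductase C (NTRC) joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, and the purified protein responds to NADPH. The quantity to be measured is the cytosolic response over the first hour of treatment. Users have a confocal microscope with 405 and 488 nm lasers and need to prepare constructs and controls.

Use the stock plasmid unchanged. Its long linker becomes a concern when the fusion must be imported into mitochondria or chloroplasts, where a 30-residue version is the better starting point. Here the drugs act on mitochondria, but the sensor reports from the cytosol. It needs no import, and shortening would gain nothing.

1. Express the sensor without a targeting peptide. The 45-residue form expresses in the cytosol and has essentially the same NADPH response as the shorter form.

2. Prepare the inactive control by changing all four NTRC active-site cysteines to serines. Keep the 45-residue linker, so that catalytic activity is the only intended difference.

3. Inspect the cells before treatment. Diffuse cytosolic fluorescence is the correct result. If cells are dark, check transfection, expression and degradation.

4. Confirm sensing by perturbing NADPH supply in cells expressing each construct. If you also check a protein batch with NADPH, use the dimer, because the monomer is unresponsive. Responses to dithiothreitol or peroxide are not proof, since roGFP2 gives them in the inactive mutant too.

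5. Record a baseline with both lasers, add the inhibitor and image for an hour. Subtract background and divide the signal excited at 405 nm by that excited at 488 nm. The ratio largely cancels differences in expression, and it rises as the sensor oxidizes.

6. Image vehicle-treated cells on the same schedule in the same medium. Time in imaging buffer can alter metabolism, and these cells reveal any resulting drift.

7. Finish by fully reducing and fully oxidizing the sensor in the cells, with the microscope settings unchanged. These endpoints define its working range and make sessions comparable.

8. Report the calibrated response beside the vehicle and inactive controls. A change that also appears in the inactive control cannot be assigned to NADPH sensing by NTRC.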